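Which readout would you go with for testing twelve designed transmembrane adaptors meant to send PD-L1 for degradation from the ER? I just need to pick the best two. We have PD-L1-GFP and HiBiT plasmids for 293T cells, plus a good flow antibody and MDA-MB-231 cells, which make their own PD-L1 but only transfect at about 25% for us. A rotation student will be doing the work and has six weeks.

I'd use antibody staining of endogenous surface PD-L1 in MDA-MB-231 cells, gating on transfected cells by flow. A 25% transfection rate is plenty for that, and the untransfected cells provide an internal control in each well. Overexpressed PD-L1 in 293T cells can saturate ER degradation and distort the ranking.

Co-transfect each adaptor with a fluorescent marker at about 4:1, using roughly 500 ng total DNA per well of a 24-well plate. Include empty vector, a nonbinding adaptor and, as a positive control, PD-L1 siRNA. Read at 48 and 72 hours, because existing surface protein needs time to turn over. Detach with EDTA, stain on ice with a viability dye included, and collect at least 5,000 live marker-positive cells.

Rank by the background-subtracted PD-L1 median in marker-positive cells divided by that in marker-negative cells, across three independent transfections. Compare designs at matched marker brightness and favor those that work in dim cells, since they are likely the most potent. Co-stain for MHC class I to catch designs that disrupt trafficking generally.

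Surface loss could also mean ER retention, so take the best four into a total protein assay. Sort marker-positive cells and blot for PD-L1, looking for overall loss rather than accumulation of the smaller, immature form. Six hours of bortezomib or a p97 inhibitor should bring back the immature or deglycosylated protein. Allow one week for setup, two for screening and two for confirmation, leaving one spare.

If transfection proves too toxic or variable, or sorting is unavailable, use the lytic HiBiT assay in 293T cells with just 1 to 5 ng of reporter per 96-well well and a co-transfected normalization control. It measures total protein and is easy for a new student. Before tuning adaptor doses, check that using less reporter doesn't increase the percentage lost. If it does, or all the adaptors look weak, try the reporter under a weaker promoter such as SFFV U3, checking expression in your cells, since even diluted CMV plasmid may overload individual cells. I'd keep PD-L1-GFP for seeing where the protein gets stuck.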